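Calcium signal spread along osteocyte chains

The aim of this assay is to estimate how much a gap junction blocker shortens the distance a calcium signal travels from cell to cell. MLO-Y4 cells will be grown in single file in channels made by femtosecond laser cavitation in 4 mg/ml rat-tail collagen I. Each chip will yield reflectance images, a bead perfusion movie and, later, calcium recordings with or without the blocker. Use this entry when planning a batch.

It is customary to cast and pattern a chip in one sitting, but channels written in this collagen just after gelation shut during bubble collapse. Without lumens there will be no cell chains in which to test the blocker.

1. Prime the glass and PDMS with aminosilane, then glutaraldehyde, to anchor the gel.
2. Cast the collagen and store it hydrated for 24 hours after it sets. The assay depends on this step, because channels written at that age remain open.
3. Calibrate in an equally old gel at the working depth, since depth alters width. Write at 8 µm so that cells enter one behind another.
4. After the bubbles clear, record confocal reflectance and perfuse fluorescent beads near 0.5 µm in diameter. This cannot be left until later, as cells plug the flow.
5. Seed only chips with open channels, so that a fabrication fault is not mistaken for blocked signalling.
6. Once continuous chains have formed, assign chips to blocker or vehicle and compare how far the signal travels.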